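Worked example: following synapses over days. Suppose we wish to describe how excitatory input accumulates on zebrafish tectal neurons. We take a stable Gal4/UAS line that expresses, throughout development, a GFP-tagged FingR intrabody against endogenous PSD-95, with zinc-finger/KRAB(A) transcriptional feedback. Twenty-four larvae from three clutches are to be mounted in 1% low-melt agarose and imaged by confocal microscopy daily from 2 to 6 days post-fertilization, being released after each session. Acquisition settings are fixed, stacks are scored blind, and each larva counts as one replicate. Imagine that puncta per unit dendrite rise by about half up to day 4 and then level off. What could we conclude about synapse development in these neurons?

We could conclude that the density of PSD-95-containing excitatory synapses on these dendrites rises by about half between days 2 and 4, then holds steady through day 6.

Each punctum marks a cluster of the neuron's own PSD-95, which is a good proxy for an excitatory postsynaptic site. Since the intrabody is bound throughout development, we might wonder whether it changes the synapses we are counting. To do so appreciably, it would have to add scaffold, obstruct the scaffold's interactions or accumulate in large excess. Unlike overexpressed PSD-95-GFP, which can enlarge and stabilize synapses, the FingR adds no scaffold. It also binds outside the PDZ domains that anchor receptor complexes. Once its binding sites are filled, spare probe enters the nucleus and represses its own transcription, keeping the free pool small. Probe binding is therefore an unlikely explanation for either the 50% rise or the plateau.

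Following the same larvae shows that the change occurs within individuals, while fixed settings and blind scoring keep the counting consistent across days. Twenty-four larvae from three clutches provide reasonable replication.

Because the measure is a density, the plateau means that net synapse addition keeps pace with any further dendritic growth. Total synapse number may still rise as the arbor lengthens, and individual synapses may continue to form and disappear. These neurons thus pass from a phase of increasing excitatory synapse density to one of stable density at about day 4.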